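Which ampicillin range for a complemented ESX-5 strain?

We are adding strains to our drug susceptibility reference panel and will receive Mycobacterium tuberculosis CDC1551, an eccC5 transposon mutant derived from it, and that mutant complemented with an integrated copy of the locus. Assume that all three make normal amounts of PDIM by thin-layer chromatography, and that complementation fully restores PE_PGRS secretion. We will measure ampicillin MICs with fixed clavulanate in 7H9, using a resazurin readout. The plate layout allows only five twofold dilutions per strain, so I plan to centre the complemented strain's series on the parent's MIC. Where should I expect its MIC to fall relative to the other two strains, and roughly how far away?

Ampicillin has to survive in the broth, cross the outer membrane, escape BlaC and reach its targets. All three strains share the same broth and incubation, so drug decay shouldn't reorder them. Clavulanate should suppress BlaC and any ordinary beta-lactamase carried on the integrating vector. Slow growth could make the mutant look susceptible by resazurin, but reading against its own drug-free well largely handles that. We're left mainly with entry.

Centring on the parent assumes that putting the locus back recreates the parent's envelope, so we should follow the strain's history too. ESX-5 is normally essential or nearly so in slow-growing mycobacteria, probably because its substrates help nutrients cross a very tight outer membrane. Cells that took this insertion and couldn't feed were never recovered. The clone we are getting grew, which raises the risk that it carries a second change making its envelope leakier. The complemented strain was built from that survivor and would inherit the change.

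Do our two assumptions exclude this? Normal PDIM removes the most obvious cause of leakiness, but says little about other lipids or envelope proteins. Restored PE_PGRS secretion shows that the machinery works, without testing the permeability barrier. If the secretion defect alone sensitised the mutant, we would get a return to the parental MIC, but that leaves its viability unexplained.

With a leaky background, the mutant should be more susceptible than the parent, and complementation wouldn't reverse that. Restoring ESX-5-dependent uptake could even admit a little more of a small hydrophilic drug. A series centred on the parent stops at a quarter of its MIC, so every well could be inhibited, leaving us without an endpoint.

Expect the complemented strain roughly eightfold below the parent, level with the mutant or about one dilution lower. Run its five concentrations from one half to one thirty-second of the parent's MIC. An inherited permeability change is a risk we are inferring, so I'm only moderately confident of the direction and less sure of the distance.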